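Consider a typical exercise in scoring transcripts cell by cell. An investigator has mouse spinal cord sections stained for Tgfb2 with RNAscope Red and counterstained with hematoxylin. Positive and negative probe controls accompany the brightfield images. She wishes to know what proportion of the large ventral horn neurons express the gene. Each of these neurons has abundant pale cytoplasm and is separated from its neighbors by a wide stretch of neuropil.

Count the red dots in each neuron directly from the brightfield images, judging them against the negative control. A reasonable cutoff is a number of dots reached by fewer than 1% of comparable neurons on that control. Once the positive probe has confirmed RNA preservation, divide the number of neurons meeting the cutoff by the number examined, and describe the remainder as "not detected."

The anatomy justifies this simple treatment. Brightfield becomes unreliable in tissues such as bone marrow, where small cells have scant cytoplasm and their dark nuclei press together. Weak signal can disappear there, leaving only strong expressers apparent. Such slides should also be viewed through a TRITC/Cy3 filter, under which the red product fluoresces, before any cell is considered negative. The neurons in this exercise are large and well separated, and their dots lie against a pale background. The cause of masking is absent, so a second round of imaging is unnecessary.

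The investigator should present the positive proportion and dots per neuron as separate results, and confine her conclusion to the large neurons she scored.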